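## Heating rate sets the hot size

Particles containing uncrosslinked poly(N-isopropylacrylamide) (PNIPAM), a polymer that collapses near 32 °C, reach different sizes at the same final temperature depending on how fast they cross that transition. In water, stepped heating leaves larger particles than a direct jump, both for free PNIPAM and for its blends with poly(lactic-co-glycolic acid) (PLGA) and poly(vinyl alcohol) (PVA).

The usual dynamic light scattering programme of small steps and holds assumes one equilibrium size per temperature. Here, pauses around the transition lower the heating rate and so change the result. Magnetite-loaded blend particles that roughly halve in diameter after a jump barely shrink at 0.1 °C/min, so a responsive sample can look inert.

Waiting is unlikely to close the gap: in water, rapidly heated blend particles hold their size for a day at 40 °C, although stability after slow heating isn't established. Faster heating possibly nucleates more, smaller globules, or it may leave sticky chains less time to merge.

## Jump for the size change, step for the transition

Measure at 25 °C, then heat directly to 60 °C and measure again. In water, about 13 °C/min with 30 seconds of equilibration works. Cool to 25 °C and confirm that the original distribution returns. Keep concentration fixed, because it also affects the hot size of free PNIPAM.

The result is specific to the heating rate, so report the rate achieved. State whether sizes are weighted by volume or intensity, since free chains grow into globules on heating and can send the two in opposite directions.

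Locate the transition in a separate stepped run, for example with 1 °C steps from 30 to 36 °C.

## Read promptly in salt

In saline or phosphate-buffered saline (PBS), free PNIPAM held at 70 °C keeps aggregating for hours, reaching micrometre sizes. Whether PVA-stabilised blends do so isn't established. Upward drift in these media may be aggregation, so read promptly at a fixed delay instead of waiting for a plateau. Compare the drift with a water control, and report the medium and time since heating. Brief cooling may not reset the sample, because precipitates need prolonged cold storage to redissolve.

## Where this applies

Faster heating also gives smaller particles of protein–PNIPAM conjugates in PBS, but near-total masking of shrinkage isn't established beyond the magnetite-loaded blend. PVA-poor formulations without PLGA barely shrink even with a jump. Stepped programmes are fine for materials known to reach equilibrium at each step, but whether crosslinked microgels qualify isn't established.

For uncrosslinked PNIPAM, default to a direct jump to measure the size change, and use steps to find the transition temperature.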